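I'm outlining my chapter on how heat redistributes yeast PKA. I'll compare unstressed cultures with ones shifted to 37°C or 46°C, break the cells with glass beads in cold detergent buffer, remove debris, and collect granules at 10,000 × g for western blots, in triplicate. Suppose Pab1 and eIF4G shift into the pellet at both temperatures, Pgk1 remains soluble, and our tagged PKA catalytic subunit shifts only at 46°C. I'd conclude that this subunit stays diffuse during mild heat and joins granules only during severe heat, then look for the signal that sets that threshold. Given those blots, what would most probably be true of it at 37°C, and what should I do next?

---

What does a band in the pellet actually show? It shows that a protein sat in something large that survived bead beating, dilution, detergent and the spin. A soluble band therefore has two readings. The subunit was diffuse, or it was in granules and came off during preparation.

Do the controls separate these? Soluble Pgk1 argues against unbroken cells and general trapping. Pab1 and eIF4G show that their own assemblies survive. But both bind RNA and readily form sedimentable material after heat. A kinase held by weaker contacts could wash out while they stay put. Triplicates would simply repeat that loss.

Could the tag be preventing recruitment? The shift at 46°C makes a complete block unlikely. Could the blot be insensitive? It could miss a small pool, which again would not make the protein wholly diffuse.

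So why might the temperatures differ? Mild heat tends to produce dynamic, reversible assemblies. At 46°C, yeast granules are more solid and include misfolded proteins. I would expect them to hold a passenger through lysis much better. The apparent threshold could then mark a change in how firmly the subunit is held. Is recruitment at 37°C plausible? Yes, because yeast PKA catalytic subunits can enter RNA granules under other stresses, although the isoforms differ. The marker shift also suggests that assemblies are already available.

My best reading is that some of the subunit is already in labile foci at 37°C and is released on lysis. I put that at somewhat better than even, since the blots cannot decide it.

Before seeking a signal, image the fluorescently tagged subunit at its native locus in live cells, alongside a Pab1 marker. Use all three conditions and hold the stage at temperature. If foci appear at 37°C, the chapter should ask what makes the association resist extraction at 46°C. Pursue a recruitment threshold only if the subunit stays diffuse in those intact cells.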